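Read hastily, a gel showing only tagged single subunits says that a polysulfide-treated protein has no crosslinks. In fact, every subunit may have been paired until the tagging reagent arrived and, probably, broke the sulfur bridges. An untagged portion reveals the pairs. Any reaction used to make molecules detectable may also change which molecules there are.

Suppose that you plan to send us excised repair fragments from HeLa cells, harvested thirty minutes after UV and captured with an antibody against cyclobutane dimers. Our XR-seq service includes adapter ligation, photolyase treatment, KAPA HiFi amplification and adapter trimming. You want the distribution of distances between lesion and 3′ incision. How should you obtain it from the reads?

Our PCR makes fragments detectable, as the tag does for the protein, and it too can report something smaller than the original. KAPA HiFi can amplify a fragment whose 3′ ligation failed, probably by priming on internal bases that resemble the adapter's opening. These are trimmed as adapter, so your distance comes out roughly three or more nucleotides short, with an artificial motif just beyond it. We have no equivalent of the untagged lane, but the reference genome preserves the missing bases.

Align with mismatches allowed, and look up the three bases following each read. Calculate, length by length, how often they match the adapter's first three, relative to chance. If enrichment rises among short reads, discard matches at all lengths, since a size cutoff alone leaves some behind.

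To check the result, select reads whose only mismatch is cytosine to thymine, which marks the dimer. Most marks should lie 4–10 nucleotides from the 3′ end, and any excess at 1–3 nucleotides should shrink after filtering.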